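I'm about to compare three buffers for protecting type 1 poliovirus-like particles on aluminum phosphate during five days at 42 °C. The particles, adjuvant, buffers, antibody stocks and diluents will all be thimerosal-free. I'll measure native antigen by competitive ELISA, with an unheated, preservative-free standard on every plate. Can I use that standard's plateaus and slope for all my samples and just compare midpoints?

Yes, go ahead with the usual shared fit. The thing to watch for with these particles is 0.005% thimerosal, which pulls down the maximum optical density (OD) and alters the slope even in unheated vaccine. When it is present, you compare placebo and unstressed samples with and without it before trusting a preservative-free curve.

Nothing in your samples or reagents contains it, so none can reach the particles, antibody or plate. Aluminum phosphate causes no similar distortion, so the adjuvant is no reason for separate references either.

Dilute the standard and samples together, and fit the standard to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), taking x as nominal antigen concentration. Carry its top, bottom and slope into each sample fit and estimate only EC50. Percent remaining is then 100 × standard EC50/sample EC50, so a sample needing twice the concentration to reach the midpoint retains half the native antigen. Apply your normal replicate and fit checks, and rank the three buffers against that single standard.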